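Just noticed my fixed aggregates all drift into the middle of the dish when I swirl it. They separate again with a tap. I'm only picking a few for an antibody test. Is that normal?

Yes, that's normal. Swirling creates a gentle inward current along the bottom of the dish, just as stirring gathers tea leaves in the middle of a cup. Since they separate with a tap, they aren't stuck together.

Use it to gather them, then pick a few intact ones with a wide-bore or cut P200 tip. Rinse the tip in PBS with 1% BSA first so they don't stick inside, and take a couple extra for a no-primary control.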